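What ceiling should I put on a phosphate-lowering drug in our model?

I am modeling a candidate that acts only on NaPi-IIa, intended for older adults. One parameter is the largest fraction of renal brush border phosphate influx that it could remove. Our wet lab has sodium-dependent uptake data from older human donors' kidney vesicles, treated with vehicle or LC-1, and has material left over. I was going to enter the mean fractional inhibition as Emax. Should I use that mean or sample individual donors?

Sample individual donors, but replace the input first, because it could make your drug look twice as effective as it can be. LC-1 suppresses NaPi-IIb and NaPi-IIc as well as its advertised target. Your data therefore describe blockade of all SLC34 transport, including roughly 20–40 percentage points that your candidate would leave running.

Ask the lab for the following experiment.

1. Establish concentration curves in the leftover vesicles for LC-1 and the NaPi-IIa-selective compound BAY-767, from 1 nM up to their solubility limit of 100 µM. Your candidate can substitute only if tested against all three SLC34 transporters at its working concentration.
2. Assay every donor with vehicle and with each inhibitor separately, using triplicates in both NaCl and KCl and a constant 1% DMSO.
3. Capture linear uptake with a ten-second incubation at 25°C and pH 7.4.
4. Deduct the matching KCl values to obtain V (vehicle), S (BAY-767) and P (LC-1).
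5. Verify that V ≥ S ≥ P within error, with sodium-independent phosphate uptake and sodium-dependent leucine uptake unaffected.

Your Emax is (V − S)/V, probably around 0.4 at this age. Model the untouched influx as two terms, (S − P)/V for NaPi-IIb/c and P/V for non-SLC34 transport. The assay cannot tell you that the latter is PiT-1 or PiT-2. Draw each donor's three fractions together, within age and sex groups.

Ask to see the curves as well. Unsaturated BAY-767 inhibition would set your ceiling too low, cross-inhibition would set it too high, and unsaturated LC-1 inhibition would enlarge the non-SLC34 term.

Finally, vary Emax widely in a sensitivity analysis. The human benchmarks come from a small supply of non-transplantable kidneys, selectivity was characterized in expression systems, and a vesicle fraction does not directly predict a patient's reabsorption.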